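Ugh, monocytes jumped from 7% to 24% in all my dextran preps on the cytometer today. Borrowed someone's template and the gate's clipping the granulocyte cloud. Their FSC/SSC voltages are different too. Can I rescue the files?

Very probably, yes. Gates don't alter the events in an FCS file, so you can redraw them, and granulocytes in the monocyte gate would easily explain that jump in every prep. Voltages can't be changed afterwards, but that only matters if populations are off scale or squashed together.

Open the files in a fresh workspace and gate on today's clouds, since your old coordinates won't fit either. If you stained for CD14, exclude debris and doublets, then plot it against SSC. Monocytes are CD14 bright with intermediate SSC, while granulocytes sit higher and are dim or negative. Backgate the suspect 24% to confirm. With scatter alone, use a contour plot, put the boundary in the valley between the clouds, and treat the result as approximate.

Check the denominator too. Granulocytes piled against the top of the axis can usually still be counted, but lymphocytes lost below the FSC threshold are gone and will inflate your monocyte percentage. The same applies if the template saved only gated events. Check its compensation as well, which you can redo with controls run at the same fluorescence voltages.

If cells are missing or inseparable, rerun any leftovers today, or fix them and run them tomorrow. Your usual voltages are normally stored in an old FCS file's metadata, so copy them into a template of your own.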